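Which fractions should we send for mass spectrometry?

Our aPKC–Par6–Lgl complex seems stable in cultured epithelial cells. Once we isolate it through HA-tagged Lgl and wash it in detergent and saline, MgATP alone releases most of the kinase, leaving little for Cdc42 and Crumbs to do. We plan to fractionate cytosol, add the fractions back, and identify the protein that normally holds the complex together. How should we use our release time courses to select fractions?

Best answer: Before fractionating, test whether the missing component is ADP. A kinase holds ADP after transferring phosphate, and nucleotide-free washing can remove it while the proteins stay together. ATP then bypasses the slow exchange step, making the regulators look dispensable. Your screen could end up chasing a protein that was never lost.

1. Transfer washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Give half 10 µM ADP and leave half without nucleotide. Increase the loading time until ATP-only release reaches its minimum. This is the decisive step, so do not undo it with a nucleotide-free wash.
3. Divide each half among buffer, 100 µM ATP, regulators, and ATP plus regulators. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide, and also test each regulator separately. Match the ADP:ATP ratio across loaded reactions receiving ATP, because the nucleotides compete.
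4. Collect samples from zero to 15 minutes at 16 °C. Longer, warmer incubations can allow substantial release by regulators alone.
5. Express retained kinase relative to bead-bound Lgl and the starting sample. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction. For unloaded beads given ATP, 1 − P roughly estimates the share of empty kinase.
6. Replace ATP with AMP-PNP to check whether nucleotide binding is enough. Expect little release with this complex.

If loaded complexes resist ATP alone but come apart with ATP plus regulators, you have recovered regulation without another protein, and these data no longer justify the screen. If loading makes no difference, pursue partners, membranes or phosphatases.

Support for this approach is limited to bead assays on this complex, and its nucleotide state in cells is unmeasured. Describe a positive result as regulator-promoted, ATP-dependent disassembly of the ADP-loaded complex, and measure ADP dissociation to test the mechanism.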